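Filament spacings measured by X-ray scattering come out roughly 30% smaller when muscle is embedded in Technovit 9100 resin. Collagen's peaks can disappear altogether, by an unknown route. The specimen thus yields a recognisable pattern from which the living arrangement cannot simply be read, because processing has affected its components unequally.

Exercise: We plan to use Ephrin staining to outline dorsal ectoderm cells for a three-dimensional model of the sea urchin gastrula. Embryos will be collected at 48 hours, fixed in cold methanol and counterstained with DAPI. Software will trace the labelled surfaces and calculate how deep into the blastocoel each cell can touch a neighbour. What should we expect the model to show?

Solution: Living geometry is again being taken from treated material, so anything that the treatment erases will be left out. The cell bodies correspond to the filament peaks, still present and recognisable. The counterpart of the lost collagen signal is the cytonemes, basal threads carrying most Ephrin signal, although no common mechanism is implied.

Expect well-stained cells lacking these threads, with a reach up to 15 µm too short. Switching to formaldehyde in seawater or ordinary buffer gives the same error.

To keep the cytonemes, remove the seawater and fix for 20 minutes in at least 20 volumes of cytoskeleton-stabilizing PEM fixative. A starting recipe is 4% formaldehyde, 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8. Confirm with phalloidin that long projections survive before tracing any cells.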